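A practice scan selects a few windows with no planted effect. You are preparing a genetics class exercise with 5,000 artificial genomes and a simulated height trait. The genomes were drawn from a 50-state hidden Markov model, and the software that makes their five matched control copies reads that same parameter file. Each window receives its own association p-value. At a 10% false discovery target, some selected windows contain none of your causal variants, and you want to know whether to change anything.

Some false selections are expected, and this setup needs no change. Hidden Markov knockoffs become a concern when the model is fitted to real sequencing data and windows are scored marginally. The fit may miss correlations with causal variants, and the error rate can then exceed its target even for common variants. Your genomes, however, came from the very model that the knockoff sampler uses. There is no mismatch in linkage, so keep the generator and apply the ordinary filter.

Score every real and control window as −log10(p), and subtract the median of the five losing scores from the winning score. Among windows where this gap reaches t, count the real wins, R, and the control wins, K. Accept the real wins at the lowest t satisfying (1 + K)/(5 × max(1, R)) ≤ 0.10.

Tell the class to allow for roughly one false window in ten. The target limits the average over repeated datasets, so a single exercise may land above or below it, especially when few windows are selected.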